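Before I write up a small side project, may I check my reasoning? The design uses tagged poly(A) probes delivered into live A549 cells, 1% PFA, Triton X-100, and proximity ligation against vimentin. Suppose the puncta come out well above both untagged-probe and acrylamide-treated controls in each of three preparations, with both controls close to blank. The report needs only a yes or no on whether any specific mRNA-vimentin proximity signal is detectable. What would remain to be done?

Keep your PFA protocol and, given the result you describe, answer yes.

Fixation becomes a concern in this assay when you need as much signal as possible, or want to compare counts between differently prepared samples. For live-probed poly(A)+ mRNA and vimentin in A549 cells, 1% PFA with Triton produces fewer puncta than methanol with acetone, although the staining looks comparable. A faint or absent signal under PFA would therefore be a reason to try the solvents.

You are asking only whether a specific signal exists, and in your supposed result it already clears both controls. Additional puncta would lead to the same answer. The remaining work is routine.

1. Confirm that the test and control coverslips in each preparation shared the same fixation, permeabilization, antibody dilutions and amplification time.
2. Check that the untagged probe entered the cells, so that its blank result shows dependence on the tag.
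3. Check that acrylamide disrupted the vimentin network, so that its blank result shows dependence on filaments. A suitable treatment is 6 mM for 4 hours.
4. Acquire stacks spanning whole cells with fixed settings, and apply a single spot-detection threshold throughout.
5. Divide puncta by probe volume for each cell, and plot the test condition beside both controls, showing the three preparations separately.
6. State the fixation and permeabilization conditions in the methods. Describe the signal as proximity, since the assay does not demonstrate direct binding, and present the values as relative.

There is no need to repeat the experiment with another fixative. Once those records are in order, report that specific proximity signal between poly(A)+ mRNA and vimentin is detectable in your cells.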